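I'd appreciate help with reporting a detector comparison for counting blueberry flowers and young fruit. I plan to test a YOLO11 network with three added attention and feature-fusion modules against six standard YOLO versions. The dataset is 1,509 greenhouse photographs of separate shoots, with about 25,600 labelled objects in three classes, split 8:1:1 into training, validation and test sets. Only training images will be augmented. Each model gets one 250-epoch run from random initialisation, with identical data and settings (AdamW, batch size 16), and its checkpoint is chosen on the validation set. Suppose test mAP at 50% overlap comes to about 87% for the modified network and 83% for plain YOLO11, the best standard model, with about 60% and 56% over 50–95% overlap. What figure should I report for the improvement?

I first ask what mAP responds to: how well predicted boxes match the labels, and how well confidence ranks them. Training luck affects both, so even useless modules would leave some gap. With roughly 20,000 training objects and 250 epochs, I'd estimate seed variation at about half a point to one point per run, or 0.7 to 1.4 points for a difference. Four points would need unusually good luck. Plain YOLO11 is also the best of six standard models, which makes an unlucky baseline less likely.

Could the test set supply the gap instead? It holds about 150 photographs and 2,500 objects, so absolute scores are somewhat uncertain, but both models face the same images and much of that variation cancels. Separate shoots, training-only augmentation and validation-based checkpoint selection leave no evident leakage. The gain also persists at stricter overlaps, so it isn't peculiar to one threshold.

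I would report an improvement of about 4 percentage points over YOLO11 on both measures: 83% to 87% for mAP50, and 56% to 60% for mAP50–95. The relative gains are about 5% and 7%, if labelled as such. State that these are detection results from one run per model on your held-out greenhouse images.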